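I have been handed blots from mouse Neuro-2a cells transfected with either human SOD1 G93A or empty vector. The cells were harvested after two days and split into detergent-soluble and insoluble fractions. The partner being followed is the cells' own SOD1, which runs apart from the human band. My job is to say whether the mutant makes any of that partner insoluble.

Would this partner pellet anyway? I would worry about that with overexpressed F50E/G51E, since the untagged monomer rivals A4V for insolubility in HEK293FT cells at 48 hours, even though the human version looks soluble as a fluorescent fusion. But I am following normal, dimerizing SOD1 at its endogenous level, so that concern does not apply.

I will analyze the blots as usual, dividing the mouse band's pellet signal by its supernatant signal and comparing G93A with vector across replicates. If the ratio consistently rises, I will report mutant-induced insolubility.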